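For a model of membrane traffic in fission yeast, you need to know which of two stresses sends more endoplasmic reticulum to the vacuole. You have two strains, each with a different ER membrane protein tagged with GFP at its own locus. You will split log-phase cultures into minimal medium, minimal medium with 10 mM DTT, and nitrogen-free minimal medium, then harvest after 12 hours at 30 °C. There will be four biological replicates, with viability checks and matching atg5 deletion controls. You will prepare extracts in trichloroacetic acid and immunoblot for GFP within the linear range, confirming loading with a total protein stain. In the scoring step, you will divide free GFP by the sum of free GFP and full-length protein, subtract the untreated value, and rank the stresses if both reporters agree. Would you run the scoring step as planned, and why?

Free GFP records delivery because the vacuole digests the attached protein while the compact GFP fold survives. Trichloroacetic acid makes cleavage during extraction unlikely, the viability checks would expose dying cultures, and the atg5 deletions will show whether the band requires autophagy. With linear detection, I can reasonably read an Atg5-dependent increase as evidence that a stress sends ER to the vacuole.

Ranking asks more of that band. Does a delivered molecule have the same chance of appearing as free GFP under both stresses? GFP is only relatively resistant to digestion, and its lifetime depends on vacuolar acidity and protease activity. Nitrogen starvation increases vacuolar protease expression in fission yeast. DTT disrupts disulfide formation in the ER, through which new vacuolar proteases must pass. Existing enzymes might cover a brief treatment, but twelve hours gives the two sets of vacuoles time to diverge.

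Suppose starvation delivers 40 of every 100 tagged molecules, but three quarters of the released GFP is destroyed. I would score 10 divided by 70, or 14%. If DTT delivers only 20 and all their GFP survives, I would score 20% and rank the stresses backward. Alternatively, slow cleavage under DTT could leave delivered protein at full length, understating that treatment. I cannot tell which effect would dominate, or whether either is large enough to reverse the order.

Agreement between reporters would not settle this, since both put the same tag into the same altered compartment. Subtracting the untreated value cannot correct a loss specific to one stress, and the deletion controls remove autophagic delivery without testing what happens afterward.

I would keep the blots but would not rank from this score alone. I would image both strains for vacuolar GFP, looking for accumulation that the cleavage score misses. I would also preload vacuoles using a repressible, vacuole-targeted GFP fusion, shut off expression, and follow free GFP per culture volume under each stress. Only if the gap between stresses exceeded what unequal processing could explain would the ranking enter my model.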